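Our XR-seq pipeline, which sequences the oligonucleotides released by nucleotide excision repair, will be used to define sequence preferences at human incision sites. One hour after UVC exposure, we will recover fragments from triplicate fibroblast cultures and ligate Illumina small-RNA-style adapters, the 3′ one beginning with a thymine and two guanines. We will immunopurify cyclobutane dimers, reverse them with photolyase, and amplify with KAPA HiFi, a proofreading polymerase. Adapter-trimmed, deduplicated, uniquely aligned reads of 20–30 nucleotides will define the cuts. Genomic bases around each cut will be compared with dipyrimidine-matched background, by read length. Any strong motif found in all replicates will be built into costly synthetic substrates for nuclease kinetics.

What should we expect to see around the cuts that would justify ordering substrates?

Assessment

XR-seq was built to locate repair, where an error of a few bases at a read end hardly matters. Defining incision preferences requires every end to be exact and recovered independently of its sequence. The expected biology is a fragment of roughly 24 to 30 nucleotides, with the dimer about five or six from its 3′ end. That geometry creates pyrimidine enrichment, which the matched background largely handles. Exonucleases also shorten excised fragments within the hour, but separating reads by length helps expose this.

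Ligases favor certain ends, and genomic background cannot correct for that. Such bias would repeat in every culture. It should mainly affect bases inside the fragment, though, making a motif just outside the read look like trustworthy evidence of nuclease preference.

Yet the adapter can generate exactly that pattern. The primer that anneals to it ends in bases complementary to its opening thymine and two guanines. If the insert contains the same triplet near its end, the primer body can hold the adapter while its tip pairs with the internal copy, looping out the intervening bases. A proofreading polymerase can remove mismatched terminal bases, potentially admitting partial matches too. The shortened product then has its genomic triplet trimmed away as adapter. It aligns perfectly, with that triplet immediately beyond the apparent cut. Repeated or permissive trimming can leave the same signature, and neither deduplication nor replication removes it.

There is therefore a substantial risk that the strongest motif will be a thymine and two guanines just past the 3′ end, especially in shorter reads. Its size is hard to predict, but such a motif would very probably be artificial. Before ordering, remake one library from the same material using adapters with different, randomized ligation ends and matching primers. Only a preference that keeps its bases and position across both adapter designs, and holds in full-length fragments, would justify paying for substrates.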